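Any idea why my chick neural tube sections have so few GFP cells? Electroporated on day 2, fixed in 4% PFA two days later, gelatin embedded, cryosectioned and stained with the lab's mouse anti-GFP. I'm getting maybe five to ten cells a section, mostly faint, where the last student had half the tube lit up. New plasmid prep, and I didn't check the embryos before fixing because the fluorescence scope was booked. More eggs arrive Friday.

Most likely the electroporation was inefficient, and the new plasmid prep is my first suspect. Check its concentration, run a diagnostic digest, and look for mostly supercoiled DNA on an uncut gel. Confirm the promoter as well, since CAG holds up better than CMV.

Delivery comes next, especially if you're new to it. On Friday's eggs, inject endotoxin-free DNA at 1 to 2 µg/µl with Fast Green at HH10 to 12, and check that it stays in the lumen. With electrodes about 4 mm apart, start with five 50 ms pulses at 18 to 25 V. Keep them wet with saline and look for bubbles to confirm current.

You could also have sectioned outside the electroporated stretch, or the staining may be weak. Before Friday, sample other axial levels and stain one of the last student's positive slides alongside yours, if any remain. Remove the gelatin in PBS at 37°C first. If that control is also faint, try fresh secondary and a rabbit polyclonal anti-GFP.

The decisive test is new prep versus a proven one, in about six embryos each. Alternatively, co-electroporate a trusted RFP plasmid: strong red with little green implicates your prep, while little of either implicates delivery. Book the scope now for 24 hours after electroporation, keep only bright embryos, and fix for about two hours at 4°C.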